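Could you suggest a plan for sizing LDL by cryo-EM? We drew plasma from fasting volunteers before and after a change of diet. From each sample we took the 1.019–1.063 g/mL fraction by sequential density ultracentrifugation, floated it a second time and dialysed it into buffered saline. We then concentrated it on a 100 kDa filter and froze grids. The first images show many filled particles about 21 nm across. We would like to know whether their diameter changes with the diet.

A hasty review would see plasma and a 100 kDa filter, call your particles only putative LDL, and discard usable data. That caution belongs to whole plasma, where the filter retains immunoglobulins, fibrinogen and much albumin, even after washing. Those proteins overlap LDL in projection and obscure it. Your two flotations separated LDL from the bulk protein before it reached the filter, so you can size it as usual.

1. Keep the preparation you have. Do not add a 35 nm size exclusion column, which would deplete the LDL you want.

2. Freeze both sets of samples at matching concentrations with the same blotting conditions. Select thin vitreous ice with well-separated particles. Distinct LDL is a fair requirement for these grids.

3. Record aligned direct-detector movies. A workable starting point is 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å². Adjust in a pilot, then keep the settings fixed, since defocus affects the apparent edge.

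4. Use the pilot counts and the spread of diameters to decide how many images each sample needs.

5. Pick filled particles without a bilayer, expecting most at 18–25 nm. Exclude ice contamination and particles that overlap each other or the carbon. Measure with one consistent edge rule, recording both axes for particles that are not round.

6. If you automate picking, check it against manually annotated images from both time points, with the sample labels hidden from the annotator.

7. Calculate each volunteer's change in mean diameter, and treat volunteers as the independent replicates. Show the distributions too.

Report the result as the size of isolated LDL. Do not convert counts per image into plasma concentrations, because particles can adhere to carbon and your preparation has changed their concentration.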